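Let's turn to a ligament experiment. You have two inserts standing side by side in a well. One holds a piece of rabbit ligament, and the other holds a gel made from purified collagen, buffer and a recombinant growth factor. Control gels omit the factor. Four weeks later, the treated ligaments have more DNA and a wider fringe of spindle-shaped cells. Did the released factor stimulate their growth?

Ask whose cells those could be. If that gel contained living fibroblasts, they might reach the ligament in about three weeks and pass for outgrowth. Labs have mixed results on that, so you would check your own setup by marking the source cells and looking for them on the ligament. But our gel contains only collagen, buffer and protein. Every cell in the well came from the ligament. So compare treated and control wells as usual, and attribute the extra growth to the released factor.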